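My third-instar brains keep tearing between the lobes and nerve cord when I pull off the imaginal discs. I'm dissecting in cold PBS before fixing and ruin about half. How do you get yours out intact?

Leave the discs on until after fixation. Unfixed brains are very soft, and pulling on a disc sends the force straight through the narrow junction between the lobes and cord.

Tear or cut the larva across about a third of the way back from the head, then turn the front piece inside out by pushing the mouth hooks through with closed forceps. Clear away enough fat body, gut and salivary gland to expose the brain, leaving it attached to the cuticle. Cut the oesophagus before removing the gut, because it runs through the brain just where yours are tearing. Fix the carcasses in 4% formaldehyde in PBS for 20 minutes at room temperature, starting within about 20 minutes of dissection, and wash in PBS with 0.3% Triton. You can stain them like this and free the brains just before mounting.

When you do remove the discs, sever their connections. Grip the stalk close to the brain with one pair of forceps and tear on the far side with the other, so the brain takes no tension. Two fine syringe needles crossed like scissors also work well. Take particular care with the eye-antennal and leg discs, which are tethered to the lobes and cord respectively. Any disc that won't obscure your imaging can stay.

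If they still tear, inspect your forceps under the microscope, as tips that don't meet make you slip and tug. For live imaging, where you can't fix first, use the needle method in Schneider's medium on a silicone dish. Move isolated brains with a cut P200 tip rinsed in BSA so they don't stick inside.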